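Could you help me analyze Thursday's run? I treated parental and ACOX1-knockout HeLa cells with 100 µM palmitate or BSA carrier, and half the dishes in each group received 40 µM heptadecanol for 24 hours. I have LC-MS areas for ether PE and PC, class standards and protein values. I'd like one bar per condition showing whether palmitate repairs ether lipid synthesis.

Plan on two panels, with PE(O-39:7) deciding the question and PC(O-37:4) alongside. For each, compute (area / class standard area) × standard amount / mg protein, and subtract the matched dishes lacking heptadecanol. Assess the knockout's own PE increase, then compare it with both parental groups.

Expect nearly complete PE recovery, unchanged knockout PC and a marked drop in parental PC. A combined bar would dilute the recovery while lowering your reference. The evidence for this is narrow, so confirm that your other labeled ether PE species move with the marker.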